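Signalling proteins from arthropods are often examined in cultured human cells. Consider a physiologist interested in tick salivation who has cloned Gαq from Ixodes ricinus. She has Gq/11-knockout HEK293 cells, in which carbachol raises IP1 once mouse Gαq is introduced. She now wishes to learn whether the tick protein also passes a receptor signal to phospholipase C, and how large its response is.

Her first transfection should combine Gαq, the chaperone RIC-8A and M3 receptor, at 3, 2 and 0.6 µg per 10 cm dish, plus 2.4 µg empty vector. Two individually ineffective additions can be jointly necessary: a nematode Gαq may remain silent until both are present, although mouse Gαq needs neither. Sequential troubleshooting would reject each in turn. For ticks this is only a starting point, and experience differs among laboratories. She should verify it by measuring carbachol-induced IP1 with both, either and neither addition, each against matching cells without Gαq.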